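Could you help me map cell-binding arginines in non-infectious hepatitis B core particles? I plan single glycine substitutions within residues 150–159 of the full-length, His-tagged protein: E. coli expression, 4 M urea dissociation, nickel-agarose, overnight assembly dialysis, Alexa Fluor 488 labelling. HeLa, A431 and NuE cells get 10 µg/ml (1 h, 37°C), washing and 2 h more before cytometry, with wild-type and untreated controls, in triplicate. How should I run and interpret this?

Your final number is dye per cell, so it helps to follow both protein and dye. In the common 183-residue sequence, this stretch is RRRGRSPRRR, giving seven arginines to test, though you should check your genotype. In E. coli, the protein forms shells around host RNA, and its tail can be clipped. Urea releases subunits, nickel retains whatever carries the tag, and dialysis yields particles plus some free dimer and precipitate.

Could the substitutions spoil that assembly? Roughly the first 140 residues build the shell, and protein ending at 149 assembles well without any tail. Each mutation removes just one of about sixteen tail arginines, so a defect large enough to explain a substantial loss of signal is unlikely. Clipping or retained RNA could alter the available charge, but should be similar in preparations made side by side. SDS-PAGE and A260/A280 will show any outlier.

Labelling is the likelier source of a false difference. An amine-reactive dye leaves arginines alone, but a batch carrying 30% less dye will look roughly 30% weaker at equal uptake. Free dye mostly washes off the cells, yet would inflate your estimate of labelling. On the cells, weakly bound particles then wash away, while others stay on the surface or enter endosomes, where Alexa 488 remains fluorescent. You therefore measure binding, uptake and retention together.

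Go ahead with the design. After labelling, collect the particle peak by size exclusion, which also removes free dye and confirms assembly. Dose by a protein assay, since RNA distorts A280. Subtract untreated fluorescence from each median, divide by fluorescence per microgram of that preparation, and compare with wild type within each line. Expect mostly partial effects, because neighbouring arginines can compensate. A reproducible drop identifies an arginine that contributes to cell association, and a 4°C incubation with those mutants will show whether binding itself is affected.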